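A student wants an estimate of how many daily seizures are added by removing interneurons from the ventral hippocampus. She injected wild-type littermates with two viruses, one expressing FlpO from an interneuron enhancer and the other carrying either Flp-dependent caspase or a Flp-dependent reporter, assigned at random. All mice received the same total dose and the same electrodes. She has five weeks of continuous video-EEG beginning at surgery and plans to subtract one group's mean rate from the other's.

The usual estimate is a difference in group means, and its flaw is that it credits ablation with anything else that differs between groups. We can see whether that matters here by building up the counts.

A mouse recorded for T days at a daily rate r has an expected count of rT, so its count divided by T estimates r. For a given week, write the mean rate as

r = b + gG + aA.

Here b is the background after surgery and viral expression. G is 1 for a carrier of a driver insertion, and g is the extra rate in operated carriers. A is 1 for an ablated mouse, and a is the effect we want. Otherwise G and A are 0.

When ablated carriers are compared with noncarriers, the expected difference is (b + g + a) − b = g + a. This is a real concern for Vgat-FlpO heterozygotes, which can seize after injection and implantation alone. Although the evidence is limited, g may account for much of the rate weeks after ablation. Such experiments need unablated carriers to cancel g and a pre-ablation baseline to show whether epilepsy was already present.

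The student's mice, however, are wild type and received FlpO by virus. None has an insertion at Vgat, so G = 0 throughout. Both groups had the FlpO virus and the same surgery, and randomization balances b. The expected difference is (b + a) − b = a, so her plan is sound.

She should proceed as follows.

1. Divide each mouse's weekly seizure count by its recorded days.
2. Average those rates within each group.
3. Subtract the reporter mean from the caspase mean for each week, so that early and lasting effects remain distinct.
4. Obtain confidence intervals by resampling whole mice, since seizures cluster within animals.
5. Confirm cell loss histologically.

The result estimates the total effect of ablation, including any later seizures promoted by early prolonged ones.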